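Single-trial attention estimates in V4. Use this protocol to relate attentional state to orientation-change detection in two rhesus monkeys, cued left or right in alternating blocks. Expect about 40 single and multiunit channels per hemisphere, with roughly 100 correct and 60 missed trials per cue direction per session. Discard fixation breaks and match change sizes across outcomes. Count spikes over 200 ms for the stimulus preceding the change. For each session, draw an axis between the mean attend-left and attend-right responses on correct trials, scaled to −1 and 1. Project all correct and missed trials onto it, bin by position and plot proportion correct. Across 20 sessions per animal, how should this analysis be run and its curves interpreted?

Run the analysis with cross-validation, because as written it will link axis position to performance even if no such link exists. Build and scale the axis from a subset of correct trials, project only held-out correct trials and misses, and rotate through the folds.

The correct trials otherwise help define the axis, so their own noise pushes them towards their cued end. Misses get no such push and fall nearer zero. With 80 independent, unit-variance channels and 100 trials per cue, noise adds roughly 80 × 2/100 = 1.6 to the squared distance between means. If the true squared distance were 3, correct trials would average ±1 and physiologically identical misses only about ±0.65. That looks just like lapsing attention, and pooling 20 sessions preserves the bias.

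Plot the cross-validated curves separately for each cue and monkey, and compare them with the whole analysis rerun after shuffling outcomes within cue and change size. If accuracy still rises towards the cued end beyond this null, pre-change activity along the attention axis predicts detection.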